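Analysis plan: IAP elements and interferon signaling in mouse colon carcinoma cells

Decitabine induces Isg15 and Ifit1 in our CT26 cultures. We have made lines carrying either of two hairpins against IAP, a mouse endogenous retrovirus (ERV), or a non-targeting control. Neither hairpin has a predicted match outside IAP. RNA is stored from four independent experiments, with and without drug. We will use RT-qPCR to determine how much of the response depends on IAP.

The primary analysis will establish which ERV families decreased. Confirming IAP loss is insufficient, because weaker interferon or NF-κB signaling could quiet the promoters of unrelated families, which a sequence search cannot predict. Evidence for such spread is limited and its mechanism unproven, so we will test for it here.

1. We will select about five other families expressed or induced in CT26, including distant ones with no hairpin match.
2. We will align and cluster each family's copies, place primers in conserved regions, and verify that they cannot amplify IAP.
3. These assays will accompany IAP on the first plate, covering each hairpin with and without decitabine, with no-reverse-transcriptase controls.
4. Remaining expression will be 2^(−ΔΔCt), relative to reference genes and the treatment-matched non-targeting line. A family will count as spared only if its 95% confidence interval lies above 0.75, our chosen margin.

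If others fall, any weakened response will be attributed to reduced expression of several ERV families following IAP targeting. If they hold, we will claim specificity among those measured.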